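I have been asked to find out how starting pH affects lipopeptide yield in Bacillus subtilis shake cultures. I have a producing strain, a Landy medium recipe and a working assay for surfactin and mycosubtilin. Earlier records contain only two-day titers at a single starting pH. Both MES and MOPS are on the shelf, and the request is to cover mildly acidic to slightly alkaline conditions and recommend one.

Matching buffers to pH by pKa is tempting, but 100 mM MES can lower mycosubtilin roughly sixfold, which I could mistake for a pH effect. I will use only MOPS, at 100 mM, tolerate a little extra drift, and include pH 6.5 and an unbuffered control. Because surfactin can arrive late and mycosubtilin can fade, I will measure both, plus pH and biomass, twice daily for three days or more. MES sensitivity is not established across strains, so I would compare both buffers at one pH before ever adopting it.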